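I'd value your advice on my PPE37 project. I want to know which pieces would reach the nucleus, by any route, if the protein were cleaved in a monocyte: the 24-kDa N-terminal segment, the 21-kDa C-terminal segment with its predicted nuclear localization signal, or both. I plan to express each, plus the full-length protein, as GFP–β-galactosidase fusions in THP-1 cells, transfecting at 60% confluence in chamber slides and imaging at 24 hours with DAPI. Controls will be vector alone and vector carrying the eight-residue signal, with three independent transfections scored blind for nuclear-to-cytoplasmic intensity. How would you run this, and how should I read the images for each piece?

I'll start from the pieces that cleavage would release. At 24 and 21 kDa, both are below the rough 40 to 60 kDa range where passive passage through nuclear pores becomes slow. Either could enter without a signal, unless it aggregates or is held by a membrane or binding partner.

What I would actually image is much larger. GFP–β-galactosidase adds about 145 kDa and tetramerizes, giving a particle above 600 kDa. That reporter is designed to block diffusion, so it removes one of the routes you want to count. The N-terminal fusion could look entirely cytoplasmic while the free segment enters readily, and your controls would behave perfectly without revealing this.

Would GFP alone fix it? That gives roughly 50 kDa, close enough to the limit to distort entry, and any clipped-off GFP would enter the nucleus by itself. I would use a small epitope tag and check that the products are intact by western blot.

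I would therefore express HA-tagged segments and full-length protein, ideally testing the tag at each end, and add a C-terminal segment with its signal mutated. Keep the large fusions and their controls as the test of active import. Since THP-1 cells grow in suspension, I would nucleofect them and attach them to coated slides, then fix at 24 hours and take confocal sections of cells with intact nuclei.

I expect the C-terminal fusion to be nuclear if its signal works, and the N-terminal fusion to be cytoplasmic, which means only that it lacks active import. Full-length protein shows whether the signal is accessible before cleavage. For the small-tagged pieces, a nuclear-to-cytoplasmic ratio near one means entry, well above one means import or retention, and well below one suggests anchoring or export. Most likely both pieces reach the nucleus, with only the C-terminal one concentrating there.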